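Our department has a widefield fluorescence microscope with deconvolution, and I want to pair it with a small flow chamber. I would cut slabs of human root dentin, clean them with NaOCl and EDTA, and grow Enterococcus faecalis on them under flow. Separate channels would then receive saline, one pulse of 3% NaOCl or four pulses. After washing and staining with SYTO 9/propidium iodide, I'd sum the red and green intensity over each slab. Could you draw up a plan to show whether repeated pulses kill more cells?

Human root dentin that has been through NaOCl and EDTA fluoresces red after this stain, whether or not it has ever held bacteria. The light comes from the specimen, so your camera will collect it just as a confocal does. Frequent NaOCl use during preparation strengthens it, which is a particular concern for your design: four pulses might give a redder slab without killing any more cells.

1. Drop NaOCl from the cleaning stage. This is the most valuable change. Use saline while cutting or filing, remove the smear layer in sonically activated 17% EDTA, and rinse in ultrapure water. Bacteria still colonize dentin cleaned this way.

2. Run an uninfected channel beside each infected one. Match the medium, pulse number, contact time and washes, so that each schedule has its own background reference.

3. Photograph the uninfected slabs after treatment, once before staining and once after. Use the same illumination, exposure, gain and deconvolution for every slab in the study. Relative to saline, extra red in unstained slabs suggests autofluorescence, and extra red that arrives with the stain suggests dye binding.

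4. Expect background in the pulsed channels despite the new cleaning method. It occurs in EDTA-prepared roots given 3% NaOCl only as treatment, though that rests on observing infected roots without measuring its size.

5. Replace the whole-slab sum with a score based on bacterial signal. There is no agreed rule for making the separation, so start by trying to estimate the background from each schedule's uninfected slabs and excluding it. Calculate red/(red + green) from what remains.

6. Include spare infected slabs in each channel for culture, which is independent of fluorescence.

Compare one pulse with four using the corrected ratios. Wherever the cells cannot be picked out from the red dentin, recover bacteria from the spare slabs and decide between the schedules by colony counts.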